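Wetting soil to a fixed percentage of its capacity is meant to give test earthworms enough water. The percentage works for artificial soil, but natural soils lock more of their water in fine pores. Worms can therefore go dry under nominally identical conditions.

Swabbing is meant to count surviving bacteria. On steel it agrees fairly well with pressing growth gel onto the surface, but on copper it finds far fewer, probably because injured cells die during handling. Copper then gets too much credit. Each method hides an assumption about its original material, whose failure can pass for a biological finding.

**Exercise**

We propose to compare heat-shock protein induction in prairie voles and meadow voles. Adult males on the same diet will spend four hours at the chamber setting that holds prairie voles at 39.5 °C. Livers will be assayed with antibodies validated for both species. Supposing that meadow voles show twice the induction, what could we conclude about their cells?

**Solution**

The exposure is verified for only one group, and using it for both presumes that they convert it into the same dose. Meadow voles are the natural soil or the copper, and the presumption concerns how far body temperature sits above the air. If they sit higher, we would credit their cells with a stronger response when they were merely hotter. We could conclude only that the species respond differently to this chamber.

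For voles this is a possibility to test, but even strains of mouse differ by about 5 °C in the setting they need. C58/J holds 39.5 °C at 33.5 °C and, though cooler at rest, passes 40 °C at the 38.5 °C used for C57BL/6J.

Fit two or three meadow voles with transponders and agree stopping limits with a veterinarian. Begin about 5 °C below the prairie vole setting, climbing by 0.5–1 °C only after each plateau below target. Compare livers once both species hold the same body temperature for the full session.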